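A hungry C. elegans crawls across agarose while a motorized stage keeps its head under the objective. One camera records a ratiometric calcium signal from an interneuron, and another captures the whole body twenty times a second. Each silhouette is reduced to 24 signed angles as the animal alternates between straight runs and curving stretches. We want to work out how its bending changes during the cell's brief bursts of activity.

Average undulation and turning amplitudes separately around calcium peaks during forward travel. The worm superimposes turns on a wave, so its angles are θ = u + r. A travelling wave combines two shapes, approximated by the leading principal components of wild-type posture. Hence u = (θ·e₁)e₁ + (θ·e₂)e₂, leaving r as turning, with amplitudes Σ|uᵢ| and Σ|rᵢ|. These tend to vary inversely, so Σ|θᵢ| can stay constant, while signed and phase analyses miss changes lacking a consistent side or phase. Neural evidence is narrow, so check that u travels and test against time-shifted calcium.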